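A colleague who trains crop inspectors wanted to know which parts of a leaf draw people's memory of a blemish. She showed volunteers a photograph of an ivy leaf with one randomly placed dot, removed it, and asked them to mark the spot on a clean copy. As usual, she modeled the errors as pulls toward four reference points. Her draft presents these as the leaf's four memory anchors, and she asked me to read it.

Measure the whole density of remembered locations by serial reproduction before claiming any number of anchors. The draft's four were supplied to the model. Such a fit can merge neighboring regions and shrink a band along the margin to a misplaced point. Pinning the points to lobe tips would leave their number just as untested. For now, the draft should say that the count was imposed and may be too low.

Begin about 500 chains at uniformly random positions. Display leaf and dot for one second, pause for one second, and collect the answer with the photograph randomly displaced on screen. That answer becomes the dot for a volunteer new to the chain. Continue for about 20 rounds, or longer if the distribution is still changing. Faint shared biases accumulate, and if people sample their posterior under a common prior, the chains converge to that prior.

Smooth the endpoints with Gaussian kernels, starting near 0.04 of image size for a natural photograph or 0.025 for a plain outline, guided by within-chain standard deviations. Expect graded concentrations, plausibly along margins and tips. Describe their position, strength and elongation, counting only peaks that persist in both halves of the chains and across kernel widths. State the smoothing, exposure and image quality, because brief glimpses can simplify the map and poor contrast can alter it.

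Add four controls. Random filler trials should leave the map unchanged if there is no carryover. Chains run within individuals check whether the prior is shared. Errors at neighboring positions should align more often than chance, since unbiased answers also collect wherever noise is low. Same-or-shifted judgments across a grid measure that precision separately.

The result will describe a group's memory for single dots over seconds. Evidence that it is more reliable than a prototype fit with equal data is thin, so she should compare split-half agreement for both.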